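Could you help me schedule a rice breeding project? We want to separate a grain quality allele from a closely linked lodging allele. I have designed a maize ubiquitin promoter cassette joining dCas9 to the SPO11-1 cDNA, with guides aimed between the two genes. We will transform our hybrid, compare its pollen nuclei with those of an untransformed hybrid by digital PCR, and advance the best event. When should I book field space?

Hold the booking and rebuild with genomic SPO11-1, introns included. The cDNA fusion can be in frame yet fail to restore mutant fertility, so expect little stimulation from it. Confirm that the replacement rescues seed set in homozygous spo11-1 nulls, against dCas9 alone.

Then type mixed pollen from both parents alongside your hybrids, since false recombinants can rival real ones. Subtract that rate from both hybrid rates before dividing. Evidence for stimulation is thin and labs disagree, so book the field once your increase repeats in progeny.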